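What does a clear halo on milk agar prove? Around a Pseudomonas colony, it mainly shows that one protease is secreted. Growth on milk protein also needs an aminopeptidase, and mutants that borrow this from neighbours still make normal halos. A visible sign can thus survive the loss of the ability it is taken to represent.

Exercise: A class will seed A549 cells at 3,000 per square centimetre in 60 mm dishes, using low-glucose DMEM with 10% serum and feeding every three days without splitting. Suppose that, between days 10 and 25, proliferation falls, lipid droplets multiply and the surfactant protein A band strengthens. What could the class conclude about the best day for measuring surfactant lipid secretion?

Solution: The droplets and the band are the halo, and making and exporting phospholipid is the counterpart of growing unaided. The observations cannot identify the best day, and reading them as maturation would credit the oldest dishes with an ability they have largely lost.

What actually happens has to be known from the cells themselves. Secretion per unit protein is greatest at roughly day 7, before the class even starts looking. Phosphatidylglycerol synthesis keeps falling until almost none remains at day 25. The late markers accompany depressed respiration and substantial death, for which crowding is the likely cause.

The class should therefore label on day 5, using 0.5 µCi/mL carbon-14 acetate in serum-free medium, and collect medium and cells on day 7. They should test an unlabelled well with annexin V and propidium iodide, then calculate secretion as lipid counts per millilitre, multiplied by medium volume and divided by cell protein.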